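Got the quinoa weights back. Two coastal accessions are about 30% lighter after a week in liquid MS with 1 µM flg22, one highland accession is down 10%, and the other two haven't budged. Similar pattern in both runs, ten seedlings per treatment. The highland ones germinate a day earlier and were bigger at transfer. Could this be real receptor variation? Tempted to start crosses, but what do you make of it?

It could be, but I'd hold off crossing, which is fiddly in quinoa. Size at transfer is the first suspect, since bigger seedlings can show less inhibition.

- Stagger sowing to match sizes, then repeat with 0, 0.01, 0.1, 1 and 10 µM flg22, comparing weight gain with each accession's own mock. If the gap closes, it was developmental.
- If your MS contains sucrose, run mock and flg22 with and without it. Sucrose can mask inhibition in responsive poppy cultivars, and might in quinoa. If the gap closes without it, the difference was medium-dependent.
- For a quicker check, measure leaf disc ROS with 100 nM and 1 µM flg22, plus chitin. Responding only to chitin points towards flg22 perception, while a normal flg22 burst suggests downstream differences or peptide breakdown in culture.

If both assays still show weak flg22 responses, compare sequence and expression of the FLS2 candidates in both subgenomes, and cross the extremes to test cosegregation in the F2. Sow parents now to save time.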